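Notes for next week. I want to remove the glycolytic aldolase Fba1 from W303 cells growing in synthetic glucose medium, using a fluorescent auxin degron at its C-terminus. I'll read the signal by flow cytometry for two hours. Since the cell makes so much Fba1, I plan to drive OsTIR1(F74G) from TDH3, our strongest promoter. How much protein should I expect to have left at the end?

I should expect about half or more to remain. With ADH1-driven receptor, Fba1 loses at most about half in two hours, and TDH3 does not rescue it. Matching a plentiful target with a stronger promoter sounds reasonable, but the receptor is already non-limiting with ADH1. TDH3 can also increase degradation before induction, which would compromise my untreated sample.

My better starting point is one integrated OsTIR1(F74G) copy under the shortened ADH1 promoter, an mIAA7-mNeonGreen tag and 0.5 µM adamantyl-auxin. That combination clears about 90% of Vph1 in half an hour, but I can't carry that figure over to Fba1.

I'll sample at 0, 30, 60 and 120 minutes, subtract background, and divide by the corrected signal of a tagged strain without receptor. Time zero will show basal loss, and the last sample will show what actually remains.

I'll build the ADH1 strain and treat this as a partial knockdown. Any question that requires Fba1 to be gone gets a different approach.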